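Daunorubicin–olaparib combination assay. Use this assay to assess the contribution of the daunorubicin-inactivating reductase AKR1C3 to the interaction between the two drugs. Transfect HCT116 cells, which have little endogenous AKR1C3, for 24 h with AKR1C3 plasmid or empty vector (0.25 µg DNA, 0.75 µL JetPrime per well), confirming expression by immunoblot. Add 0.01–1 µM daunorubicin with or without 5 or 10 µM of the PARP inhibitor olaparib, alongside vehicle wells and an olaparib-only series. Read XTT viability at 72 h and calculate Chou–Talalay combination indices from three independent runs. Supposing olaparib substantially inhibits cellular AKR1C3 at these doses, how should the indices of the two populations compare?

A cell that takes up the AKR1C3 plasmid has 24 hours to accumulate enzyme. Daunorubicin enters within minutes to hours of dosing, and some is reduced to the much less cytotoxic daunorubicinol, sparing the cell part of its topoisomerase II damage. Olaparib enters on a similar timescale and, as supposed, blocks that escape. An empty-vector cell has little AKR1C3 protection to lose.

The enzyme could fade before the reading, since division dilutes the plasmid. However, the decisive damage begins in the first day of treatment, roughly 24 to 48 hours after transfection, when expression is usually near its peak. XTT at 72 hours records the consequences of that damage. Cells that missed the plasmid will shrink the contrast without reversing it.

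Transfection might also leave the populations with different amounts of PARP1 and PARP2, altering synergy independently of drug metabolism. Yet both experience the same reagent, DNA dose and wait, and there is no evident reason for this reductase to change PARP abundance substantially. At 5 to 10 µM, olaparib should largely inhibit both enzymes despite modest differences, and each population's single-drug curves account for its baseline sensitivity. This is an unlikely explanation for a clear shift.

The AKR1C3 population should therefore give lower combination indices, probably below 1, while empty-vector cells should lie nearer additivity or show weaker synergy from PARP inhibition itself. AKR1C3 cells should resist daunorubicin alone, and olaparib should move their curve back towards the control, probably further at 10 µM. Indices are best compared at matched, intermediate fractions affected.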